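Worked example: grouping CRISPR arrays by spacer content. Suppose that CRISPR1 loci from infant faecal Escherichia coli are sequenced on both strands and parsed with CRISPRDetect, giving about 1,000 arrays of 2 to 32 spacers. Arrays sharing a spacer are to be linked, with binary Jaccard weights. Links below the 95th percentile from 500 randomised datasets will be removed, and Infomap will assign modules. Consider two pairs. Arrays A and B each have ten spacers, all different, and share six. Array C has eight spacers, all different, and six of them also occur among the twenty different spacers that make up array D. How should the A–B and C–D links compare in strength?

I'll begin with what binary Jaccard does to an array: it reduces it to a set of spacers, discarding order and copy number, then divides the shared spacers by the union. Could discarding copy number distort these scores? It could if spacers were repeated within an array, but every spacer within each of these four arrays is different. All counts are zero or one, so a Jaccard index that counts copies gives exactly the same values.

Next I wonder whether sequencing and parsing could alter the sets, since a miscalled base or shifted repeat boundary can make identical spacers look different. Reading both strands makes that uncommon, and the shared counts are given here. Even losing one A–B match would leave 5/15, still above the C–D score.

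The union also penalises unequal lengths. C shares three quarters of its spacers with D, which might tempt me to rank that pair higher, but D's fourteen unshared spacers count against it. That is the intended behaviour of an index of overall similarity. The later percentile filter decides whether each link is kept, without changing its weight.

For A and B, the union is 10 + 10 − 6 = 14, giving 6/14, or about 0.43. For C and D, it is 8 + 20 − 6 = 22, giving 6/22, or about 0.27. The A–B link is therefore about 1.6 times as strong, although both pairs share six spacers.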